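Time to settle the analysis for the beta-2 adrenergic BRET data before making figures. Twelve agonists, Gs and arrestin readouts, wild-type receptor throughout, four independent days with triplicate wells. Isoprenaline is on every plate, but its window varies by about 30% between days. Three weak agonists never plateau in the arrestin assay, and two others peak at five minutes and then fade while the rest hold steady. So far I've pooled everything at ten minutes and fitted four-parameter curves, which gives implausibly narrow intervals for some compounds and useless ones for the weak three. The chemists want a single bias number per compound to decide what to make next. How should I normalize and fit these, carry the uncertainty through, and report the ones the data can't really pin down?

I'd give the chemists ΔΔlog(Emax/EC50) relative to isoprenaline, calculated within each day, with a 95% confidence interval. Your narrow intervals probably come from treating wells as independent, when your n is four.

Subtract vehicle, average the triplicates and normalize to the fitted isoprenaline maximum on the same plate. Ten minutes undercounts the two fading compounds, so use area under the curve over one common window, such as the first fifteen minutes, for both pathways. Repeat the analysis with peak responses and flag any compound whose conclusion changes.

Fit each day separately, with the bottom fixed at zero and the Hill slope at one if the complete curves support it. Calculate log(Emax/EC50), subtract the matching isoprenaline value, then take Gs minus arrestin. Average the four daily values and use 3.18 standard errors either side as the interval. If the pathways weren't run as paired experiments, average each separately and use a Welch interval for the difference. If slopes clearly depart from one, use the operational model and ΔΔlog(τ/KA) instead.

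For the weak three, Emax and EC50 aren't separately identifiable, but their ratio may be, because it equals the initial slope of response against linear concentration when the Hill slope is one. Fit that ratio directly where there is a reproducible rise, and mark it provisional. Where the signal is within noise, report "bias not quantifiable" with the response at the highest concentration. Give a lower bound on Gs bias only if binding data let you constrain the arrestin EC50. A silent arrestin assay can simply reflect low efficacy, since Gs responses are more amplified. If those three matter to the series, retest them alongside isoprenaline with GRK2 coexpressed.

For the figure, use a forest plot showing daily values and intervals, with unquantifiable compounds listed unranked below. Put Gs potency and both maximal responses alongside, so the chemists don't end up optimizing for weak partial agonism.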